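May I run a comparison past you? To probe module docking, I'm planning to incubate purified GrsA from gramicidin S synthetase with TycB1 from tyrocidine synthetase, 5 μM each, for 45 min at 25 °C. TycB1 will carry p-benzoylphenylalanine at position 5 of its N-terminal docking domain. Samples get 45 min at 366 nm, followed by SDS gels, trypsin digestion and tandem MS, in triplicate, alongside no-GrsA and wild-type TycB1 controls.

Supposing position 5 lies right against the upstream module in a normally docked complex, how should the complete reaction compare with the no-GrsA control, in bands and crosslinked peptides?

Benzophenone mapping works on complexes that are appreciably populated and hold the probe within a few ångströms of a partner C–H bond. Natural partners supply a defined interface, whereas modules from different synthetases might associate weakly or abnormally. For that to mislead here, GrsA would have to dock substantially differently from TycA, the natural partner. These are close homologues, however, both delivering D-phenylalanine to a proline module, and GrsA works productively with TycB1 to make the D-Phe-Pro diketopiperazine. Abnormal docking is therefore unlikely to dominate. Transient binding is also tolerable, since both proteins are at 5 μM and benzophenone can be re-excited throughout the 45 minutes.

Gel interpretation relies on the products having distinguishable sizes. Both modules are roughly 120 to 130 kDa, so a crosslinked TycB1 dimer could run near the heterodimer. Self-crosslinking would have to rival capture by a directly contacting partner to obscure the difference, which is unlikely, and the no-GrsA lane and peptide sequences would reveal it.

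The complete reaction should show a new band, or a few branched isomers, at roughly 250 kDa or higher apparent mass, containing both proteins, with much monomer remaining. Tandem MS should identify the TycB1 peptide bearing position 5 joined to GrsA peptides, most likely from its C-terminal docking region or the adjoining epimerisation domain surface. The no-GrsA control should show mainly monomer, possibly with some internal or TycB1–TycB1 crosslinks, but neither the heterodimer nor GrsA-linked peptides. Wild-type TycB1 should give no photoadduct.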